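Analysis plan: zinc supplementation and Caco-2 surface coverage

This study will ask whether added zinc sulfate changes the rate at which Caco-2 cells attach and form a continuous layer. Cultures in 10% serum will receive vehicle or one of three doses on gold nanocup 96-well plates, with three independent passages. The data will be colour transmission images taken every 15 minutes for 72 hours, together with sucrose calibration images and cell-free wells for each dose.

The primary analysis will use wells coated with polyethyleneimine (PEI) and seeded with 20,000 cells in 100 µL. Signal arises from cell material adjacent to the gold, so relying on serum for adhesion risks curves too weak to compare. PEI is expected to exceed bare gold, poly-L-lysine and collagen IV in both attachment and signal, and 20,000 cells should avoid the sparse response typical of 10,000. Because findings differ among laboratories, a pilot will verify both choices.

Wells and blanks will receive 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, then two sterile water washes to clear toxic residue. Baselines will be acquired after coating, in warm dose-matched medium.

In the channel most sensitive to sucrose, we will subtract mean cell-free background from each pixel and compare covered area and amplitude across doses. Coated blanks must remain flat. Crystal violet will test whether plateaus represent full coverage, which will not be taken as proof of tight junctions. Uncoated wells at each dose will help reveal whether PEI obscures a zinc effect.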